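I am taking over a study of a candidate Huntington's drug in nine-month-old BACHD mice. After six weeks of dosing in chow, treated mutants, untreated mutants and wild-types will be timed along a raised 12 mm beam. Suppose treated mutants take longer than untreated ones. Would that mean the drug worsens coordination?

I would be reading one quality from a number that several qualities produce. Whoever has more of an unrelated booster comes out ahead, and removing it looks like decline. A staphylococcal strain can have a modest surfactant halo yet the strongest extract, probably because its rivals' molecules travel farther.

Here the booster may be uncontrolled rushing. A drug that curbed it would lengthen crossings, and I could discard something useful.

Untreated BACHD mice can cross faster than wild-types while slipping more, so slowing might be rescue. Published results are mixed, so I will first check the direction in our own untreated groups. I will count slips on every run and compare rotarod performance. Times and slips both approaching wild-type values would support benefit, whereas slower crossings with more slips would suggest harm.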